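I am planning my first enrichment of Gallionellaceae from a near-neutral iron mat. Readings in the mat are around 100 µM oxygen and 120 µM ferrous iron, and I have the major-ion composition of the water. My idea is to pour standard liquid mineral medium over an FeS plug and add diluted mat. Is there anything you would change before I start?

Yes, change the bottom of the tube. Your cells will sink with their oxides onto the FeS, where oxygen is almost absent. First set a plain 0.5% agarose base. Then tilt the tube about 45° and set the FeS plug on one side, leaving an FeS-free shelf to catch cells. Cover both with liquid medium matched to your site's Na, K, Mg and Ca. Start with air above it, because oxygen declines with depth. In uninoculated tubes, measure O2 and Fe(II) at the shelf, and adjust plug size or liquid depth toward your field readings.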